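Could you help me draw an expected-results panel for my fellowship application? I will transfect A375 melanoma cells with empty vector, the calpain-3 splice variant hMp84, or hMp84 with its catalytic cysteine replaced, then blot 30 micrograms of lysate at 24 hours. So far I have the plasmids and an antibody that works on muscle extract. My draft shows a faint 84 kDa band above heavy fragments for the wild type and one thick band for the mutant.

Redraw the two lanes to look much alike. Give each a substantial 84 kDa band of comparable weight and the same fragments, including a prominent one near 60 kDa. Shade the mutant's fragments equally or slightly lighter.

Your draft fits the rapidly autolyzing muscle isoform. A splice variant in melanoma can be processed differently, and replacing the cysteine eliminates only self-cleavage. The sites that other enzymes could attack remain. Put the large contrast in a cell-count panel, because essentially only the wild type causes cell loss and detachment.

In the application, say that the supporting evidence is qualitative and that cleavage by other enzymes is an inference. Propose to test it by measuring fragments / (fragments + full-length) at matched times, in attached and floating cells separately. Equal values would implicate other proteases, a partial fall would suggest both routes, and lost fragments would depend on hMp84 activity. Add a substrate-cleavage assay to verify inactivity, plus direct denaturing lysis to rule out degradation during extraction.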